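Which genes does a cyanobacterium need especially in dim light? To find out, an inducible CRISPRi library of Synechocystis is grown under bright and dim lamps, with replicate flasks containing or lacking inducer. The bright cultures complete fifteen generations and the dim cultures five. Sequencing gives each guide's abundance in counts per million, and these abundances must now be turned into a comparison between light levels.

Align strain doublings by cyclic LOESS before testing, if bright-versus-dim log2 fold changes curve. A strain doubling n times while its culture doubles m times reaches abundance x = b × 2^(n − m), where b is its uninduced baseline. Constant growth rates make n − m proportional to m. Plateaus break that proportionality, so dividing by generations invents hits. Inverting, with a pseudocount, gives n = m + log2((x + 0.5)/b). Assuming most strains behave alike, aligning all induced samples removes the shared distortion, yielding n*. Substitute n* into the first equation, restore read totals, round, and test the interaction, coding exposure as induced/uninduced if the corrected slope is near one.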